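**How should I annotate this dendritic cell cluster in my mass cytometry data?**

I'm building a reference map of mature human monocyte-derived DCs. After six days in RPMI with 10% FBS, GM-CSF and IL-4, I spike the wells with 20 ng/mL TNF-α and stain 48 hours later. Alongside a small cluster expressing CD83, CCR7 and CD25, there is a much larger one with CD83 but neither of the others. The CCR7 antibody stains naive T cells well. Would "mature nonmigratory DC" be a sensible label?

**Best answer**

Hold off on naming it, because your medium probably favors that phenotype. Spiking the wells leaves IL-4 present, and IL-4 interferes with TNF-α maturation, enriching for CD83-positive cells without CCR7 or CD25. Reclustering cannot undo this. You need a new preparation with the IL-4 washed away.

Do that before adding TNF-α, and do it thoroughly. CCR7 suppression starts within about eight hours, and just 1 ng/mL is inhibitory over two days, so replacing the top half of the medium is unlikely to be enough.

1. On day six, recover the cells, including those in suspension. Spin them down and remove the supernatant.
2. Fill the tube with cytokine-free RPMI, resuspend and spin again, for two or three washes in total.
3. Replate in new RPMI with 10% serum, GM-CSF at 1000 U/mL and TNF-α at 20 ng/mL. Leave out IL-4, and don't swap in IL-13, which also reduces CCR7.
4. For every donor, include a well with 25 ng/mL IL-4 added back and an immature well without TNF-α.
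5. Stain at 48 hours, including CD1a and DC-SIGN. The cells should still be viable DCs.

If IL-4 is responsible, your large cluster should shrink after washing and persist in the add-back well. Something like half the washed cells may carry both CCR7 and CD25. That estimate comes from a single lab and depends on the donor, so trust your own paired wells.

Any label about migration also needs a functional test. Give the cells five hours to cross an 8 µm membrane toward 500–1000 ng/mL CCL19 or CCL21 in RPMI with 1% human albumin. Subtract a separate no-chemokine control for each preparation, as IL-4 can raise spontaneous crossing.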